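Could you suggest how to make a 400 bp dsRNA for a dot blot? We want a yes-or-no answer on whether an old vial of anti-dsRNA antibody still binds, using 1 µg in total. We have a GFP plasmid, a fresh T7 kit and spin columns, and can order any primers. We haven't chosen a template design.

The quickest design has one template copied from both ends, and enzymes that approach each other probably interfere. With T7 in vitro, facing promoters give about three- to sevenfold less than outward-facing promoters with separate target copies. Run-off ends also give more apparent multimers than terminators with RNase T1 trimming.

Those effects matter when you need bulk or uniform size. Even the facing layout makes roughly 14 µg in 20 µL, far beyond your 1 µg, and your antibody recognises duplex RNA whatever its overall size.

So put a T7 promoter on each primer, amplify, and transcribe 20 µL for two hours at 37°C. Treat with DNase, purify and spot it.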